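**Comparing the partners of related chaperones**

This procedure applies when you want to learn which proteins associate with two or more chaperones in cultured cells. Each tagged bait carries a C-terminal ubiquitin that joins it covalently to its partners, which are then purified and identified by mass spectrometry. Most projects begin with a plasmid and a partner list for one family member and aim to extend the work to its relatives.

1. **Build every bait with K48R ubiquitin, including inherited constructs.** Copying a successful wild-type fusion is unsafe, because HSP70 tolerates it while the closely related HSC70 loses nearly every hit. Degradation through lysine 48 chains is the likely, unproven cause. The evidence is limited to one cell line, but be especially wary of baits that deliver clients for destruction.
2. Prepare matched controls lacking the final two glycines (ΔGG) and a ubiquitin-only control, to reveal background.
3. Confirm that active baits form ladders and ΔGG baits do not, which demonstrates conjugation.
4. Purify about twelve samples of each under denaturing conditions, since halving replication can forfeit most hits.
5. Normalize to bait to correct for recovery, impute gaps from the lowest 5% of intensities, and divide the active mean by the ΔGG mean. Use 1,000 label permutations and a 5% false discovery rate to limit chance findings.
6. Remove ubiquitin-only hits and favor recurring ones, because lists vary. If almost nothing appears, check residue 48 first.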